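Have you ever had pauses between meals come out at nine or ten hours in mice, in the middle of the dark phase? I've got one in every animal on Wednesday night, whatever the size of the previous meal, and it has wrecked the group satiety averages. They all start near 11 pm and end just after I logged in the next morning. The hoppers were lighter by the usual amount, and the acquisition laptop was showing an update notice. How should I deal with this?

That is almost certainly a recording gap. The laptop probably restarted for an update at about 11 pm, and acquisition only resumed when you logged in. The mice ate their usual amount, and wouldn't all fast in unison.

To confirm it, look for a restart in the update history or system log (Event Viewer on Windows). If there wasn't one, look for sleep or a USB disconnection. Check too whether the feeding hardware stores data locally, since you might recover the night.

Otherwise, mark the outage as missing in every animal. Drop the interval spanning it and its satiety ratio, along with any meal cut short, and check that the first meal afterwards isn't the whole night's hopper loss logged at once. Then recalculate, keeping the hopper weights for total intake. Because much of the dark phase is gone, either omit Wednesday from nightly averages or compare only the same hours across nights. Note the exclusion, and if it was a treatment night you need, repeat it after washout.

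Before the next run, pause updates or ask IT to schedule them between experiments, and disable sleep and USB power saving. It's also worth having your analysis flag any hour of darkness with no events from any cage.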